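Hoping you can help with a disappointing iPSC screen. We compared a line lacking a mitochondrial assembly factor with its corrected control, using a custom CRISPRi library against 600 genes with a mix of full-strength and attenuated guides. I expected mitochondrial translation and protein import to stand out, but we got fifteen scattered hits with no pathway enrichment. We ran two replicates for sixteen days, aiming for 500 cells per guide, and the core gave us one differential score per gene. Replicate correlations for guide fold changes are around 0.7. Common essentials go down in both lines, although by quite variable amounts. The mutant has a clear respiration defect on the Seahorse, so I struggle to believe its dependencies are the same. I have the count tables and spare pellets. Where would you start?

I'd start with the guide-level counts, because one score per gene may be hiding your signal. Strong guides can kill both lines, so the difference often lies at partial knockdown and gets averaged away.

Normalize to non-targeting guides and divide log fold changes by each line's population doublings, since slower growth makes the mutant look less sensitive. For each gene, plot fitness against predicted guide strength in both lines and compare the area between curves. Area can miss very sensitive genes, where only the weakest guides separate the lines, so also compare fitted fitness at zero strength, or the weakest you cover. Keep hits from either score, checking that several guides agree. With few guides or poor predictions, plot mutant against control fitness instead. Examine mitoribosome and import genes as groups, and use your 600 genes as the enrichment background.

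Next I'd suspect uneven knockdown, as iPSCs readily silence dCas9-KRAB. Compare full-strength essential guides between lines, then check the effector by flow in cells or western on pellets. If it has faded, re-sort before repeating. Widely scattered non-targeting guides would instead suggest bottlenecks, although 0.7 is a respectable correlation. Resequencing pellets only helps if DNA input or read depth was limiting.

If those checks pass, the dependencies may really be similar in your medium, because glycolytic iPSCs can tolerate poor respiration. Pilot a few mitochondrial guides in reduced glucose or galactose, then rescreen in a condition the mutant tolerates, with three replicates and matched doublings.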